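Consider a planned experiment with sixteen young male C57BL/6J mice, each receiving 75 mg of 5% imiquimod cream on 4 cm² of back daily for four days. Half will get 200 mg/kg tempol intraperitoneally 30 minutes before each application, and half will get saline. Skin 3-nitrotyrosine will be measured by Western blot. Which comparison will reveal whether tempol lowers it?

Let S(t) and T(t) be whole-lane intensity divided by GAPDH for saline and tempol skin frozen at time t after injection. The measurable effect is D(t) = S(t) − T(t).

Tempol lowers the signal within half an hour, so D(0.5 h) is positive. The signal regains diseased levels within a day, so D(24 h) is about zero, although daily dosing reduces macrophage influx and discomfort. Both terms must share the same t.

Therefore, stagger injections, match time since cream, and snap-freeze both groups' skin about 30 minutes after dosing.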